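This method is for comparing surface Siglec-1 (CD169) by flow cytometry between samples that differ in sialylation, such as before and after neuraminidase. Staining is usually read as receptor abundance, but with clone 7-239 this can make desialylation look like upregulation. On a mouse lymphoid line overexpressing human Siglec-1, neuraminidase raises 7-239 staining, while staining with clone 7D2 rises only slightly. Extra receptor could explain a small rise shared by both clones, but not the gap between them.

Surface sialic acids hinder 7-239 on these cells, even though it binds half-maximally at about 3 nM. They probably do so by occupying the ligand site of Siglec-1 on the same cell and obstructing the antibody's epitope.

When sialylation differs between samples of such cells, use 7D2 as the reference stain, because it shifts less. Treat it as an approximate guide to abundance, since its own small rise could reflect either easier binding or more receptor. Avoid normalizing ligand binding to 7-239 staining. Both rise after neuraminidase, so the ratio would hide at least part of the change. Stain with each clone in a separate tube to rule out interference between them.

One way to desialylate the cells is to wash them three times in PBS and incubate them with 0.4 U/ml Clostridium perfringens neuraminidase for 1 hour at 37 °C, shaking at 700 rpm. Treat a matched sample with PBS alone, then stain both for 30 minutes at 4 °C. Confirm that the enzyme worked by checking that binding of the sialic acid-binding lectin MAL-II falls.

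The difference between clones is established for neuraminidase treatment of this overexpressing line. With primary cells, other lines or natural differences in sialylation, include 7D2 anyway as a cheap precaution.

Before a costly step in those settings, such as rebuilding a panel or reinterpreting earlier data, titrate both clones on neuraminidase-treated and buffer-treated cells. A much larger rise with 7-239 is a reason to switch to 7D2. If both rise substantially, measure surface receptor independently, for example by surface biotinylation and immunoblotting.

Clone 7-239 remains suitable for detecting Siglec-1 and blocking its ligand binding. It is also a reasonable choice for comparing levels when samples are similarly sialylated, or when neuraminidase leaves its staining unchanged. Whenever sialylation could differ, default to 7D2 as the reference, and do not report upregulation from 7-239 staining alone.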